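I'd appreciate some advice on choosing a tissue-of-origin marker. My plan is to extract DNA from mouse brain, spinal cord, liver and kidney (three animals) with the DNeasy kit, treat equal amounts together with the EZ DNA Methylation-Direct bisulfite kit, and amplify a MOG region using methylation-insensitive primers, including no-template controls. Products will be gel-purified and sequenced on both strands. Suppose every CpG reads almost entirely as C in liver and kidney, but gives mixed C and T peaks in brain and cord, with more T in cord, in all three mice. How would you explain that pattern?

The natural explanation is that this region is methylated in liver and kidney, so its CpGs resist conversion, and unmethylated in a subset of nervous system cells, where they read as T. Those cells are most likely oligodendrocytes, which express MOG. Neurons and other cells supply the C peaks, and cord gives more T because it is richer in white matter.

Could conversion or PCR bias imitate this? Conversion would have to fail almost completely in liver and kidney in all three mice, despite equal amounts of purified DNA being treated together. That is implausible, and it would be obvious in your traces because cytosines outside CpGs would also remain C. Amplification bias can shift the C-to-T ratio, but the same primers act on every sample, so it would not create this ordering of tissues.

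I would read the pattern as real tissue-specific methylation, with peak heights giving approximate proportions. Demethylated MOG is a good candidate marker for DNA from the central nervous system, most likely from oligodendrocytes.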